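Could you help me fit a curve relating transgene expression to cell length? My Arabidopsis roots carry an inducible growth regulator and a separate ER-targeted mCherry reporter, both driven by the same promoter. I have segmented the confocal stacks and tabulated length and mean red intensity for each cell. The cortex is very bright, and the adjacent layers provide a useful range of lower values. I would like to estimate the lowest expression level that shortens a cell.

Establish where the red signal sits inside the dim cells before you use any of them in the fit. An ER-targeted construct can also yield free mCherry, which at about 27 kDa passes through plasmodesmata. Your low values could therefore measure proximity to the cortex. If those cells are short because of a signal or mechanical constraint from their neighbors, the curve would give you a false expression threshold. Cell averages discard the information needed to tell.

1. Collect thin confocal sections through nuclei at high magnification, exposing for the faint cells. Keep these separate from your unsaturated measurement images.
2. Add a localization column to the table, working layer by layer. Enter ER for a network and a ring around a dark nucleus, free for a filled nucleus and cytoplasm, and spillover for haze crossing cell outlines.
3. Plot intensity against distance from the bright cortex. A decline in free signal points to movement. A decline without localization data could equally reflect graded transcription.
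4. Fit only cells with clear ER signal, bearing in mind that daughters can inherit it. Analyze cells with only free signal separately as probable recipients. Do not enter them as proven zeros, since slight expression is not excluded.
5. Verify the boundary with ER-targeted CFP or YFP from the same promoter at comparable sensitivity, or with RNA in situ hybridization for the transgene. A halo that vanishes was probably produced by the reporter.

The mobile fraction and its range have not been quantified, so there is no correction factor to subtract. If the exclusions remove the low end of your curve, these data cannot give the threshold. Try lower inducer doses to obtain weakly expressing cortex cells. Also remember that the reporter does not tell you whether the regulator itself moves.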